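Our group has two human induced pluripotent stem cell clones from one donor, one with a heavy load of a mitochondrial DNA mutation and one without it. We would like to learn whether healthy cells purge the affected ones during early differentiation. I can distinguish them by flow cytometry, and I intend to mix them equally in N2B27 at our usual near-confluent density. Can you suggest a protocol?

Include much sparser cultures from the outset. In differentiating mouse embryonic stem cells, defective cells tend to be cleared best at low density. They stay alive through a stress response driven by amino acid shortage, and healthy neighbours appear to turn it off by increasing their proline uptake. Crowding probably leaves too little proline for this to happen. Findings differ among laboratories, and human cells may behave differently, so check as follows.

1. Seed 20,000 total cells/cm², with twofold steps above and below, alongside your usual density. Give every condition matching monocultures, since human cells may tolerate sparse plating poorly.
2. Feed a fixed volume daily with about 0.2 mM L-proline. Avoid excess, which can kill cells even without competition.
3. Count on days three and four, and later if needed. Divide final by seeded numbers to obtain expansion.
4. Calculate elimination as 1 − (affected clone's coculture expansion / its monoculture expansion).
5. Adopt the density giving the highest value with healthy monocultures.

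If only dense wells spare the affected clone, measure proline in their spent medium and test whether replenishing it brings elimination back.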